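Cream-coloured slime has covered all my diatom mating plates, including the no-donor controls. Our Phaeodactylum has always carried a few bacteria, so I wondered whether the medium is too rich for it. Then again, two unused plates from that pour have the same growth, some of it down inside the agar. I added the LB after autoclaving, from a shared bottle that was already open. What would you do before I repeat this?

The shared LB is the likeliest culprit. Growth inside unused agar means contamination got in before it set, so your culture's resident bacteria don't explain it.

1. Discard the whole pour and the matings, and withdraw the LB, warning its other users. Incubating a sample at 30°C for two days should confirm the source.
2. Remake the plates with fresh LB at 5%, added before autoclaving, and filter-sterilise anything added afterwards.
3. Incubate blanks at 30°C and your diatom growth temperature for three days. If anything grows, check the other additives and the autoclave.
4. Restart from diatoms that never touched those plates, spotting some on the new medium first. Only if bacteria overrun that spot would I clean up the stock or get an axenic one.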